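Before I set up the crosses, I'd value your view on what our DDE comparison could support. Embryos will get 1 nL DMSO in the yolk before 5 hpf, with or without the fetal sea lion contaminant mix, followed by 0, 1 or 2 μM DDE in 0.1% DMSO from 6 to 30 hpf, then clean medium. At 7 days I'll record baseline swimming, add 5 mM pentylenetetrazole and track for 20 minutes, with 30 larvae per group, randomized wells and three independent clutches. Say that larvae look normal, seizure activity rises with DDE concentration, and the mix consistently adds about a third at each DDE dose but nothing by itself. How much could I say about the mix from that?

Yolk injection places lipophilic contaminants where the embryo absorbs them as it uses its reserves, rather like a maternal burden. Pentylenetetrazole then reduces GABA-A inhibition, so the swimming response tells you how readily the larva is driven into seizure-like activity.

Could the puncture or DMSO shift that response? Perhaps a little, but every group gets the same 1 nL injection, so a general shift is shared by both sides of each comparison. To mislead you, an injury a week earlier would have to act specifically with the mix and DDE together. Normal-looking larvae give little reason to suspect that, and the clear DDE dose response shows that the assay has not been flattened. I'm comfortable with the vehicle-injected comparison.

Your baseline recording lets you separate general hyperactivity from the provoked response, and randomized wells handle plate position. I'd analyse mix, DDE and their interaction, with clutch as a block, and show the effect in each clutch.

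With the pattern you describe, you could say that early exposure to the mix, at a dose with no detectable effect alone, increases PTZ-evoked seizure activity in DDE-exposed larvae by about a third, days after the DDE bath ended. With the interaction supported, calling that potentiation is fair. It applies to this mixture and dose in zebrafish, and leaves the responsible component and mechanism open. I'd go ahead and set up the crosses.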